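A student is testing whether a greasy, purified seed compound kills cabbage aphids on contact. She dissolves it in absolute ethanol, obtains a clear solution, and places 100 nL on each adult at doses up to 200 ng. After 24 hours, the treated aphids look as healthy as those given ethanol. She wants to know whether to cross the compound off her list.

**1. Does the clear solution show that the aphids received an effective exposure?**

No. It shows only that the compound dissolved. Without surfactant, a lipophilic compound can look at least tenfold weaker, or wholly inactive, probably because it spreads and penetrates poorly on waxy cuticle.

**2. What should she do before trying higher doses or another solvent?**

She should put 0.01% Tween-80 in every dose and control. She can bring 100 µL of Tween-80 to 10 mL with ethanol, then dilute that hundredfold in ethanol. Dissolving the compound at 2 mg/mL in this vehicle gives 200 ng per droplet. All further dilutions use the same vehicle.

**3. How can she tell whether delivery was the problem?**

She should run matched doses with and without Tween-80, each against its own control, keeping control mortality below 10%. Killing that appears only with surfactant shows that formulation was limiting. This check matters because the evidence comes mainly from psyllids and is narrow. If both versions fail, other adjuvants, solvents or higher doses come next.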